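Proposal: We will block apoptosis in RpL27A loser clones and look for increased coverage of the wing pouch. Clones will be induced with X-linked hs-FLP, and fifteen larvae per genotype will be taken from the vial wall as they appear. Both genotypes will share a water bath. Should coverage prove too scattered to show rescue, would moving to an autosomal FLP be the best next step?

Review: Nothing here holds the makeup of the two samples constant. When a reading differs among parts of the material, uncontrolled sampling adds scatter and can cancel a real effect. Dried plasma strips behave this way: protein recovery is highest beside the red cells, for unknown reasons, so inconsistent cutting changes the answer.

Your uncontrolled variable is sex. A male-rich experimental group could hide a rescue, and a female-rich one could invent it.

Changing FLP won't solve this. Minute coverage is substantially lower in males with autosomal FLP too, while neutral clones show no difference. Instead, sex larvae before dissection and compare each sex with its own controls from the same heat shock.

Also, blocking apoptosis can reduce competitive death without increasing coverage. Measure the apoptotic fraction of losers within about 8 µm of winners, and separately in clone centres, through the full disc depth. Border death shows no detectable sex difference and tests your intervention directly.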